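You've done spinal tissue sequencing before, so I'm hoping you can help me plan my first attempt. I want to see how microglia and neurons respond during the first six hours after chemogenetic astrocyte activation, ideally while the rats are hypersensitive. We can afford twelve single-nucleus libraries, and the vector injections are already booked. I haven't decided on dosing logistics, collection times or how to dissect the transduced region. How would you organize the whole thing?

I'd compare hM3Dq with reporter-only rats, all given CNO, at two times, with three rats per group and one rat per library. Start with two and six hours, adjusting after a behavioral pilot three to four weeks after injection.

Dose awake, handle consistently and let rats move freely straight away. Early touch and movement input appears necessary for hypersensitivity, so dosing under anesthesia could leave you sequencing a different response. Stagger rats in balanced order. Confirm hypersensitivity a week earlier with identical dosing, because filament testing can itself induce transcription.

Perfuse quickly with ice-cold saline, dissect the injected dorsal quadrant using landmarks mapped by fluorescence in pilot rats, and snap freeze. Bank spare rats' tissue too.

Practice nuclear isolation first, including myelin removal. Balance groups across batches and target 10,000 nuclei each, since microglia are scarce. Analyze pseudobulk counts per rat, expecting to detect mainly large changes.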